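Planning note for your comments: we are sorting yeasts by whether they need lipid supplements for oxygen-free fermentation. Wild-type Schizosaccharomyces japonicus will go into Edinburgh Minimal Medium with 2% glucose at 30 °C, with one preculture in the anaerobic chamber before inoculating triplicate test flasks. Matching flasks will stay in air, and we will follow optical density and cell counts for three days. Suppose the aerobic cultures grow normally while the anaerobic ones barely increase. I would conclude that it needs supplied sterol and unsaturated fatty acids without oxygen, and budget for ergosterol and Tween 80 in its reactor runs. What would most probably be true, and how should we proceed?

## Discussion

Would a lipid requirement be my first guess? For Saccharomyces, yes, since making sterols and desaturating fatty acids both need oxygen. But S. japonicus is unusual. It can grow anaerobically without added sterol, although results in Edinburgh Minimal Medium differ between laboratories. It also makes hopanoids, sterol substitutes that need no oxygen. Its membranes also accommodate highly saturated lipids. So I doubt the usual explanation here.

Does normal growth in air prove that the medium is adequate? Only in air. Edinburgh Minimal Medium supplies nitrogen as ammonium, so the cells must make all their amino acids. That generates surplus NADH, which ethanol fermentation cannot clear because it is already redox balanced. This yeast barely respires, but oxygen may still support other oxidations and biosynthetic steps. Without it, the cells could face a redox limit or need a nutrient that they otherwise make. Your comparison would score either as a lipid requirement.

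Could the preculture mislead me? It dilutes reserves made in air, which is useful. But it depletes any such reserve, so it does not single out lipids. An oxygen leak would tend to help growth and would not explain a stall.

I therefore think poor growth would most probably reflect a limitation of this minimal medium without oxygen. I am fairly confident that sterol is dispensable, somewhat less so about unsaturated fatty acids, and unsure of the exact limitation.

Before classifying it, split one anaerobic preculture into four conditions: plain medium, ergosterol plus Tween 80, a defined lipid-free mix of amino acids, bases and vitamins, and both supplements together. Match the solvent throughout and follow growth through a second transfer. Sustained growth with the lipid-free mix would rule out a lipid requirement, and that is what I expect. Budget for ergosterol and Tween 80 only if growth depends on adding them.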